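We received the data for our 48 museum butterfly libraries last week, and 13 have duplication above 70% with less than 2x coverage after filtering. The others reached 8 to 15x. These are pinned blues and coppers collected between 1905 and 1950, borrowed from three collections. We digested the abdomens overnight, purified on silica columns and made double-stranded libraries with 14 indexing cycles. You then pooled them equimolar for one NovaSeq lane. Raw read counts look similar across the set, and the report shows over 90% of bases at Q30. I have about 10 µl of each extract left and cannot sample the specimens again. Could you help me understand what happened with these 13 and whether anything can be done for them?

Those 13 most likely had too few usable DNA molecules going into PCR, so we sequenced copies of the same fragments. Their normal read counts and the good Q30 argue against a pooling or run problem. Deeper sequencing would add little, but new libraries could rescue several.

The likeliest cause is scarce, badly fragmented DNA, which double-stranded preparation converts poorly. Next are loss of short fragments on the columns and inhibitors from the abdomens. Check whether the failures cluster by collection or age, suggesting preservation, or by processing batch. Also compare mapping rates, since microbial DNA or adapter dimers could be reducing coverage further.

I would use the remaining extract for single-stranded libraries, such as the Santa Cruz Reaction, which recover short and nicked molecules. Measure 1 µl by high-sensitivity Qubit and test a small dilution in a spiked qPCR, repurifying only if it inhibits. Rehearse on a successful extract, then try three failures. Set indexing cycles by qPCR and sequence 2 to 5 million reads each, estimating complexity with preseq before going deeper.

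You can merge old and new data after deduplicating each library separately. Samples that stay around 1 to 2x can still contribute to population structure using genotype likelihoods. If you kept any digest or column flow-through, save it, as it may hold recoverable short DNA.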